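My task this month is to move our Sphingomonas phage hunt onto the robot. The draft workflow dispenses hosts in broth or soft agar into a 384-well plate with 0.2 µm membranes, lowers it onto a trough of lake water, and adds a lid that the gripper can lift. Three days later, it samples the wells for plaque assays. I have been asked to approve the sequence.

That liftable lid worries me. These tiny wells have little liquid to spare, and contact with the trough won't guarantee replacement. Broth would underperform, and agar might return no phage. I'll add a step that applies adhesive PCR film to all rims, with the membranes clear of the deck, and forbid piercing until harvest. Neither wicking nor ventilation is generally needed for enrichment. This format is unproven, so I'll first spike the trough with a known phage at 10^6 PFU/mL, requiring stable volumes and host-well titres far above the trough's.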